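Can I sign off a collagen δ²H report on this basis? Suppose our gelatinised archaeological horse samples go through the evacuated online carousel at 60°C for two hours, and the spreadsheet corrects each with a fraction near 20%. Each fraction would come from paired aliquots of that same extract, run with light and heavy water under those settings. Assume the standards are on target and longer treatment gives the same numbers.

**Best answer:** Yes. Bias arises when someone copies 17–25% from the literature although much less exchanged in their run. Ancient gelatinised collagen can show only about 6% with your settings, but the outcome depends on the lab, which is why everyone should verify it locally.

Your paired aliquots would be that verification. The fractions would belong to these extracts on this instrument, backed by good standards and stable with longer treatment. Substituting 6% would itself mean borrowing a number. Keep each horse's measured fraction and sign the report.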